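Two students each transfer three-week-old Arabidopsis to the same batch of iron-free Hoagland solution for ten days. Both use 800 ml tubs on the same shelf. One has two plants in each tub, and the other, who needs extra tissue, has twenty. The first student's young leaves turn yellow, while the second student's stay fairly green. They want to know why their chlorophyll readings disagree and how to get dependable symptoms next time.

Readings like these arise because leaf colour reflects both the shortage of iron and the other metals that starved roots absorb. Iron deficiency induces IRT1, which also carries manganese and zinc, and the manganese importer NRAMP1. These metals build up and appear to deepen chlorosis.

**Question 1. Does the greener batch indicate stray iron?**

It need not, and the first thing to compare is each metal's supply per plant, calculated as concentration × solution volume ÷ plant number. The students provided 400 ml and 40 ml per plant, so the greener plants had one tenth as much manganese and zinc available. Crowding tends to preserve greenness, much as diluting both metals does.

**Question 2. How should they set up the repeat?**

Above all, both should allow 400 ml per plant and obtain extra tissue from extra tubs. If space is short, both can use 100 ml per plant and still expect clear symptoms. They should leave out only iron, retaining full-strength manganese and zinc. Sulphate must stay sufficient, because sulphur starvation can dampen the uptake response and the yellowing. They should share one renewal schedule, since the effect of renewal is untested and skipping changes may deplete manganese and zinc. Controls receive iron at the same density.

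**Question 3. How can they verify the outcome?**

They should punch discs from young leaves formed during treatment, controls included, and extract them in pure acetone in darkness. With absorbances read at 661.6 and 644.8 nm, total chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8. Multiplying by extract volume and dividing by total disc area gives chlorophyll per area. Weak yellowing calls for a density check and leaf manganese, zinc and iron measurements. The evidence is narrow, and other effects of crowding may contribute, so they should pilot several densities to find the size of the effect for themselves.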